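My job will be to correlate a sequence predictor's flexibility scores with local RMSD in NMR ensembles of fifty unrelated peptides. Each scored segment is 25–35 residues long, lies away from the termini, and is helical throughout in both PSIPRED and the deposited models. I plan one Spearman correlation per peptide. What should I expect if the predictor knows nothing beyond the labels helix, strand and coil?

I am using correlation as evidence of fine ranking, and that can mislead when the points come from recognisable classes with different means. In whole proteins, loops tend to have the larger RMSDs, so class labels alone earn a positive score. There I would need to beat a coil > strand > helix rule.

But that advantage requires more than one class among the scored residues. Every residue here is helix, by prediction as well as observation. The rule would be flat along each segment, leaving no contrast to exploit.

I should therefore expect correlations scattered around zero if the output varies only by noise, or undefined if it is exactly constant. I'll calculate them as planned and test the fifty values against zero.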